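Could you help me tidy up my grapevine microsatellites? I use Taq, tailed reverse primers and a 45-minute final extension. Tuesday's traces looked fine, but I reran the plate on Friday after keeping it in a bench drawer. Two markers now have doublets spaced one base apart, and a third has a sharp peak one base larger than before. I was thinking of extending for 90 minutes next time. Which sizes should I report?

Report Tuesday's sizes, and don't lengthen the extension. Incomplete tailing gives a peak below the normal allele, N, whereas your third marker moved upward. Taq probably added a second untemplated base in the drawer, converting that marker fully and the others partly. Reheating won't undo this, and a fridge would only have slowed it.

1. Overlay the runs to confirm that the new peaks lie at N+1.
2. Amplify again and inject some product at once.
3. Most importantly, stop the enzyme right after cycling in everything you intend to keep. Use three volumes of formamide, about 3 mM EDTA, or a −20°C freezer.
4. Because assays differ, leave one test portion untreated for three days and run it beside a protected one. From the heights, compute H(N+1)/[H(N) + H(N+1)] for each marker. A rise only in the untreated portion supports this explanation.
5. Cut Taq and extension time back to what just removes N−1. Try untailed primers for those three markers too, as tails can provoke the extra addition.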